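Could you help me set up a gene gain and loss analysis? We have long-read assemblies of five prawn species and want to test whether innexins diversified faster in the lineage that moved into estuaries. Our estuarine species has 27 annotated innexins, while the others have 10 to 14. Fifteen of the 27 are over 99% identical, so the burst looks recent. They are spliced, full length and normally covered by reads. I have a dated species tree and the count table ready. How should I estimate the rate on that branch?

The rate will depend mostly on those fifteen genes, so establish what they sit in before fitting anything. A large integrated DNA virus can carry a spliced, intact innexin that gets annotated once per insertion. Coverage stays normal because every insertion is real, and your model would read them all as host duplications.

1. Search the fifteen loci against available endogenous virus and repeat sequences, and align their flanks with each other. If similarity runs through neighboring genes, suspect a larger repeated unit. Do not purge these loci as haplotypes.

2. If the unit is unknown, gather genomic BLASTN matches to the shared region and build a consensus. Extend it in both directions, round by round, until you reach the termini. Aim for three supporting loci throughout and allow for hundreds of kilobases. Keep contigs with no viral resemblance, since they may hold the host-like portion.

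3. Annotate the consensus, allowing for spliced genes. Seek viral polymerase, capsid and envelope genes with protein and profile searches, as amino acid identity can be under 30%.

4. Map the consensus back, choosing a cutoff from the identity distribution. Above 95% can suit recent insertions. Intersect the matches with all 27 innexins.

5. Divide total nonoverlapping matched length by consensus length to estimate copy number. Compare this with half the number of element-host junctions, including any in telomeric repeats. A value near fifteen would be suggestive, but verify each gene's position within the element.

6. Screen the other four species too, since relatives can carry very different amounts of one virus. List virus-borne genes separately, mark ambiguous fragments as unresolved, and assess the remainder for allelism and duplication.

Then compare single-rate and branch-specific models using host counts, with and without the unresolved genes. If all fifteen are viral, your 27 becomes 12, within the relatives' range. How often this happens is unknown, so let the mapping decide.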